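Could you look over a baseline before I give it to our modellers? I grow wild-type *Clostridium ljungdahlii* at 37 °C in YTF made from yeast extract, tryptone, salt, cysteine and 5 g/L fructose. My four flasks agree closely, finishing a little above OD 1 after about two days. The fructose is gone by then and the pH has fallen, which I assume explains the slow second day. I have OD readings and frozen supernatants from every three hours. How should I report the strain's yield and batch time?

Repeat the run with added iron before reporting either number. Plain YTF is iron-limited for this organism. Once iron runs short, cells keep consuming fructose but build little biomass, so flasks still agree, acidify and finish their sugar.

1. Assay your frozen supernatants and calculate fructose consumed per hour in each interval. Carbon exhaustion gives an exponential rise followed by a sharp drop. A long, flat rate with fructose remaining points to another limitation.
2. Split one preculture between plain YTF and YTF with 20 µM iron(II), which is 5.6 mg/L iron(II) sulfate heptahydrate.
3. Include a fructose-free flask, avoiding sugar carryover, to identify early growth on the complex ingredients.
4. Check that with iron the rate climbs until the fructose is gone, and take yield and batch time from those flasks.

Your present baseline could understate biomass by more than a third and roughly double the batch time. Those estimates rest on little replication and may vary with ingredient lot, so give the modellers your own paired measurements. If the plateau survives, try other nutrients individually, then test pH and product inhibition.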